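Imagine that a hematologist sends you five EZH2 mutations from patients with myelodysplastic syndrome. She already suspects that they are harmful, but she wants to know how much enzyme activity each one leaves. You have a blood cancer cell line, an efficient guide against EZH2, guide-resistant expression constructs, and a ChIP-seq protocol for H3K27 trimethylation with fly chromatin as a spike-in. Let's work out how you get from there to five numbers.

Most people would call the empty vector zero and wild type one hundred, which assumes that the background stays put when you add a protein back. Here it may move. Take EZH2 away, and its paralog EZH1 can become more abundant. Put EZH2 back, alive or dead, and EZH1 declines, perhaps because it loses its place in PRC2. So the empty-vector cells appear to get help that your mutants don't.

Try some made-up numbers. Dead enzyme gives ten units, empty vector gives forty, and wild type gives a hundred and ten. A mutant at sixty has restored fifty of a possible hundred units, so it is half active. Measure from empty vector and you get twenty out of seventy, or 29 percent. That is a very different message for your hematologist.

Here is what you do. First, and most important, build a catalytically dead construct to define zero. Y731F will do, provided you check the isoform. Second, deliver guide and constructs to bulk cells, running dead, wild type, mutants, empty vector and a control guide side by side. Third, sort on a linked fluorescent marker for equal, roughly native expression at day seven, and harvest at day fourteen. Fourth, check every protein's abundance by western and its assembly by co-IP. EZH1 should be level across the rescues, and wild type should restore the mark to control-guide levels. Fifth, total the spike-in-normalized signal over the same target regions in every sample. Finally, replicate by replicate, divide the mutant's excess over dead by wild type's excess over dead, and express it as a percentage.

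If a mutant fails to accumulate or assemble, flag it and compare it with empty vector, because lingering EZH1 could masquerade as catalysis.

How general is all this? We don't know, since the support is one cell line and the EZH1 link is circumstantial. So put empty vector on your scale too, and you will have measured the gap in your own cells.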